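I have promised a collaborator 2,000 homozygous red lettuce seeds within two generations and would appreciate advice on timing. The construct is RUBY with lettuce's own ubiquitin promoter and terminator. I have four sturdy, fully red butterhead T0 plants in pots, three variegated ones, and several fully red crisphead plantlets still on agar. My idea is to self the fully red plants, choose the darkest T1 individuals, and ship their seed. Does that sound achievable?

Revise that promise now. With this construct, fully red lettuce can look excellent, shed yellow pollen and still yield just 0–50 selfed seeds, apparently because male function fails. Homozygotes may be unobtainable, and deep red crispheads may die after transplanting. Experience is limited, so track survival and seed set in both cultivars.

First secure the lines. Make successive wild-type sowings to overlap flowering, and brush their pollen onto the red plants' stigmas from the first day of bloom. Label the crossed heads, gather them some two weeks later, and allow the others to self. Retain the variegated plants as reserves. You will probably have tens of offspring per line, and carriers from crosses will be hemizygous.

Seek homozygotes among selfed offspring by progeny testing. For one harmless insertion, the chance of finding none among n red plants is (2/3)^n, about 4% for eight.

Offer your collaborator a small segregating batch. If quantity matters more than intense color, switch to the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, which usually permit seed set.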